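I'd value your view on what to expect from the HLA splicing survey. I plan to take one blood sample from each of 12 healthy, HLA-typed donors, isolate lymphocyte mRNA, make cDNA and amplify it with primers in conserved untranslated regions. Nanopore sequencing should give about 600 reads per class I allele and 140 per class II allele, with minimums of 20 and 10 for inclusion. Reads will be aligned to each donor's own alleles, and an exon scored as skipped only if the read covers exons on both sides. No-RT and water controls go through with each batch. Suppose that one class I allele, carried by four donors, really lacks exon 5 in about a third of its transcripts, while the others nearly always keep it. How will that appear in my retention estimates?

Let's imagine we got the wrong retention figure with clean water and no-RT controls. Those controls detect contamination and genomic DNA, so we'd look for a step that treats two real transcripts differently.

First, could we lose the skipped form or favour it? Exon 5 encodes the transmembrane segment and is about 117 bases long. Removing it preserves the reading frame, so we don't expect nonsense-mediated decay, and both primer sites remain. The product is roughly a tenth shorter, which could help it during PCR. As a rough illustration, a 1% advantage per cycle over 30 cycles would turn 33% skipping into 40%. That shifts our estimate but preserves the contrast. Making a 2% background look like a third would take about a 25-fold enrichment, which is implausible for this length difference.

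Next, could we assign the skipped reads to the wrong allele or misread the junction? They still carry the highly polymorphic exons 2 and 3, and we're aligning to each donor's own alleles, so misassignment should be uncommon. A gap of this size is far larger than typical nanopore errors, and requiring flanking exons stops truncated reads from counting as skips. The short exon 6 can be awkward to align, so we'd inspect some exon 4–6 junctions, but wholesale loss is unlikely.

Finally, with 600 reads our sampling standard error is about two percentage points. At the 20-read minimum it is about ten, so a poorly covered donor could look discrepant without changing the overall picture.

We should therefore see exon 5 retention near 67% for that allele in each of the four carriers, perhaps somewhat lower through length bias, against nearly 100% for the other class I alleles. Its other exons should be largely unaffected. We'd keep the estimates allele-specific, because pooling with an equally expressed partner allele would dilute the dip to about 83%.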